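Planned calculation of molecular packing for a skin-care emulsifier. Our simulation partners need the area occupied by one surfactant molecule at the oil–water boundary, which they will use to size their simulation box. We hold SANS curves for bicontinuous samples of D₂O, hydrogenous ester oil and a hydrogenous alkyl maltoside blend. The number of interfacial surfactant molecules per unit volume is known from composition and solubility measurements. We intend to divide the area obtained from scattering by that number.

Any inflation of S/V passes directly into molecular area. Bulky sugar headgroups can add high-q scattering that inflates Porod areas despite good fits.

We will therefore fix the background independently, fit I = Kq⁻⁴exp(−q²t²), and require a plateau in q⁴exp(q²t²)I. Using the Teubner–Strey peak period d and oil fraction φ of oil plus water, we will calculate (d/2)(S/V)/[φ(1−φ)]. Values well above 6–7 suggest inflation.

With a plateau, molecular areas will be labelled apparent. Without one, our partners will receive only an estimate, marked model-dependent, based on S/V ≈ 14φ(1−φ)/d.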